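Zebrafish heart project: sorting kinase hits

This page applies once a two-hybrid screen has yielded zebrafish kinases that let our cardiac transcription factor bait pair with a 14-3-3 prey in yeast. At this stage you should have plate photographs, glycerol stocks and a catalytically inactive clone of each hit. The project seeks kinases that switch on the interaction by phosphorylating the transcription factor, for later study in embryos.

1. Replate with inactive-kinase and empty-prey controls, so that you can eliminate unrepeatable and prey-independent hits.
2. Retain hits whose inactive clone gives colonies, logging phosphorylation as undetermined. Discarding them is tempting, but one protein can both tether the partners and phosphorylate the bait, and tethering alone may turn on the reporter.
3. Check both kinase forms for prey binding by co-immunoprecipitation. This shows whether tethering is plausible, without excluding catalysis.
4. Express bait in mammalian cells alongside active kinase, inactive kinase or vector, at comparable levels. This is the deciding comparison, because the reliability of the yeast control is poorly known.
5. Immunoprecipitate bait and calculate phosphoprotein stain divided by total protein. From equivalent lysates, calculate the fraction of input bait retained by immobilized prey. Both ratios correct for bait abundance.
6. Promote kinases whose active form increases both ratios over both controls beyond replicate noise. Enter the rest as "not detected", because staining can overlook a single site.
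7. Titrate both forms in a transcriptional reporter assay to assess function. Relevance in fish still requires perturbing the endogenous kinase.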